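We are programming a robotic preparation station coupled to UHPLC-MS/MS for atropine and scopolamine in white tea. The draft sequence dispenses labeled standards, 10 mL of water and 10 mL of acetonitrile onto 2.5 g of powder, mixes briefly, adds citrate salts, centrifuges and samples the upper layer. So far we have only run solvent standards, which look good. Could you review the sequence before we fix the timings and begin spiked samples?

The most valuable edit is to switch off the water dispense. In citrate-buffered QuEChERS, both targets are overwhelmingly protonated and probably collect in the aqueous phase beneath your needle. Expect markedly smaller peaks with hydration, even if you mix for longer.

Program 20 mL of acetonitrile, a one-minute vortex and 30 minutes of shaking. Shake tubes in parallel to preserve throughput. Follow with about 1.6 g of the salt blend, mixing, centrifugation and cleanup, and reset the needle height.

During commissioning, run that sequence with and without water, using 20 mL of acetonitrile in both. Include blank tea fortified at the start (A), finished blank extract fortified equivalently (B) and a matching solvent standard (C). Export raw areas, because the software's internal standard correction can hide heavy losses. Calculate A/B for recovery and B/C for suppression, and enable water only if it proves better.

Treat the dry sequence as provisional, since its support is narrow and comes from spiked samples. Before locking it, compare results on contaminated or reference tea with a manual acidified aqueous methanol extraction.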